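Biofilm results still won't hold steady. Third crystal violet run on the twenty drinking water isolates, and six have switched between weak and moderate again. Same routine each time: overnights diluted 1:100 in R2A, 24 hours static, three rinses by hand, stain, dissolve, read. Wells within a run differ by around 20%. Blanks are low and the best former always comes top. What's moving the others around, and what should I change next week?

Most likely those six sit near the weak/moderate boundary, and 20% scatter is enough to tip them across it. Hand rinsing is the first suspect for that scatter, followed by unequal inocula, since a 1:100 dilution carries over any difference between overnights. If your categories are multiples of a cutoff calculated from the blanks, tiny blank changes also move the boundary itself.

First plot the raw values and boundaries from all three runs. Steady values with changing labels implicate the cutoff, whole plates shifting suggest rinsing, staining or incubation, and isolates moving independently point to inoculum or growth.

Next week, use precultures of the same age and adjust them to one starting OD600, around 0.01. Use six wells per isolate, fill the outer wells with sterile medium and read growth before rinsing. Rinse with a multichannel, running 200 µl slowly down the wall, and time the staining and dissolving at 15 minutes each. Include your best former and a middling isolate on every plate as references. If the six are barely grown at 24 hours, try a parallel plate at 48, as water isolates are often slow.

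Report the mean and spread of three independent runs relative to the references. Any isolate still straddling the line is fairly described as weak to moderate and needs no more repeats.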